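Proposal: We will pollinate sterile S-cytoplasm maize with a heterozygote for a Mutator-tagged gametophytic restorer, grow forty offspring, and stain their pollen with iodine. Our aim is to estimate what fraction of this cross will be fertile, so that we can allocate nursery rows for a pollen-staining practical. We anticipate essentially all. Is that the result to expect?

Review: Expecting uniformity made me pause, since rules based on the typical case overlook real variants. Counting only complete kinase motifs, for instance, misses partial ones that a motif antibody also detects. In this maize, new restorers are selected through pollen, so a fertile offspring may lack the tagged insertion, and demanding it in every plant can eliminate the right gene.

That harm depends on using fertility to infer which allele a plant carries. You are only counting fertile plants. New restorers may well appear, but their carriers will also be fertile. Expect essentially all forty to be restored, typically with about half their pollen starch-filled, and stain and allocate rows as proposed.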